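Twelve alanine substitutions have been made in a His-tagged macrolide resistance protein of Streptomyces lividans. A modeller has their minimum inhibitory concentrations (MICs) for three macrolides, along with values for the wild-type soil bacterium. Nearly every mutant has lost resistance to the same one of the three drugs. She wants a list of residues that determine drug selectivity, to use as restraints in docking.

Each mutant differs from wild type by a substitution and a tag, so its MIC ratio factors as:

wild type/mutant = (wild type/tagged) × (tagged/mutant).

Only the last factor measures the substitution. The first can be one for one macrolide and eight for its analogue, making innocent residues look selective.

Before docking, therefore, measure wild type, the unmutated tagged strain and a knockout together on all three drugs. Select residues by tagged/mutant, and report the tag's cost per drug. Where the tagged strain approaches the knockout, further losses cannot be resolved, so retag.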